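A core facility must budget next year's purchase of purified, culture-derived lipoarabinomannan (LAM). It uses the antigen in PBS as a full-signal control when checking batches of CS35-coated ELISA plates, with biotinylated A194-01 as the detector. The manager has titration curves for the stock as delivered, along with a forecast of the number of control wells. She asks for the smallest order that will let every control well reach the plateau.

**1. Why might the existing curves overstate the order?**

They describe native LAM, in which roughly a third or more of the arabinan termini carry succinate. These esters probably mask sites that both antibodies need. Mild base removes them without cutting the sugar chains, so expect saturation at around eight- to tenfold lower concentration. Base also strips the anchor's fatty acids, but antibody capture does not require them. Testing on bare polystyrene would mislead, because adsorption probably does.

**2. How should the manager obtain the right curves?**

She should split some stock and mix one portion with an equal volume of 0.5 N NaOH, giving 0.25 N. Two hours at 37 °C is only a conventional start, so she should compare 30, 60 and 120 minutes and keep the shortest giving the full shift. She then neutralizes with equimolar acid and desalts. The native portion receives premixed acid and base with identical handling, and both are matched by recovered carbohydrate.

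Next, she coats CS35 at 10 µg/mL and blocks with 1% BSA. She dilutes both portions twofold in PBS from about 12.5 ng/mL, taking the treated series three or four steps further and widening either range if a baseline or plateau is missing. After 90 minutes at room temperature, she detects with biotinylated A194-01 at 250 ng/mL and streptavidin-HRP.

**3. How do the curves become an order?**

She fits both and confirms the gain as native EC50 divided by treated EC50. Then she calculates the following, adding a reserve for handling:

Mass required = treated saturating concentration × well volume × well count ÷ fraction recovered.

If nothing shifts, she checks recovery and, if possible, loss of the succinate proton NMR signals near 2.4–2.6 ppm. Any detection limit needs its own estimate from the blank mean plus three standard deviations. Support extends only to this antibody pair in buffer, so she should budget from her own curves.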